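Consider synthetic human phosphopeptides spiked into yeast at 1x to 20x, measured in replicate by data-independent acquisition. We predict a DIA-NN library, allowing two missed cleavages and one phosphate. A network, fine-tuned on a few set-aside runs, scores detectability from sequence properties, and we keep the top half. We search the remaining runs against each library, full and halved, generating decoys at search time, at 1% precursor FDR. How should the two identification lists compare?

Let's start with what we're discarding. Allowing two missed cleavages and a phosphate creates a huge library, mostly of precursors we'll never see. We can lose half cheaply if the network ranks reasonably well.

Could orphaned spectra be forced onto the wrong survivors? DIA-NN asks whether each candidate has coeluting fragments, so signals can remain unassigned. We also generate decoys from the filtered library, so they sample chance matches in that smaller search. To inflate the FDR substantially, false targets would need a systematic advantage over their decoys. Selecting on sequence, with the searched runs excluded from training, should give them little. Positional isomers can borrow each other's fragments, but site localisation needs separate scoring with either library.

Now let's follow the material. Steel binds phosphopeptides, tubes and tips adsorb dilute peptides, and desalting can lose hydrophilic ones. Those losses could erase some 1x signals, but both searches read the same files. Synthesis also bypasses trypsin, so a network dominated by yeast might penalise spikes containing missed cleavages. However, our fine-tuning runs contain those spikes, and a spike must fall below the median of a largely undetectable library to be cut. We'd expect a few casualties.

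So the lists should overlap heavily, with similar totals and probably a small gain for the halved library, because fewer hopeless candidates compete at 1% FDR. We'll lose some real, low-scoring peptides and gain some borderline ones. The true error rates should be comparable, and shared spikes should show essentially the same dilution ratios.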